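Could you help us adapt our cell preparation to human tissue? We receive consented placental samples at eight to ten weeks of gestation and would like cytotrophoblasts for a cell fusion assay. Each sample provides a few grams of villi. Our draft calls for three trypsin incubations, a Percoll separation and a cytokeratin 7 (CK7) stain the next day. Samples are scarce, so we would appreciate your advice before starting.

Use your first sample to find out when the useful cells are released, and continue well past three incubations. In early rhesus villi, the opening digests can be sparse and less than half pure, while rounds 4–8 supply many more cells at roughly 90% purity or better. That knowledge comes from a single laboratory and may not transfer to human tissue, so keep all eight fractions apart.

1. Wash and mince the villi. At 37 °C, digest without agitation for 10 minutes in 0.1% trypsin, then for 10 minutes in 0.2%.
2. Carry out six further digests at 37 °C, each for 30 minutes in 0.2% trypsin with agitation.
3. After every digest, allow the fragments to settle, transfer the liquid to its own tube and bring it to 10% serum. Label it with the cumulative digestion time. The useful rhesus window is about minutes 50–200, and stronger opening digests may bring it forward.
4. Pellet and resuspend each fraction, pass it through gauze and nylon mesh, and centrifuge for 20 minutes over 30%/65% Percoll. Wash and count the interface cells.
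5. Seed some on collagen, and freeze some in 10% DMSO to test recovery.
6. After 24 hours, assess attachment and stain for CK7, vimentin and nuclei in the same well. Score 100–200 cells per field. Calculate purity as 100 × (CK7-positive cells − double-positive cells) / total nuclei.
7. In future preparations, combine the rounds that give at least 90% purity with good yield, attachment and recovery. End digestion where yield drops or vimentin-only cells climb.

Your draft needs the vimentin stain because the chief early contaminant in rhesus is an unidentified cell expressing both markers. CK7 alone can make poor and good fractions look equally clean. The feared late stromal contamination may never appear, although Percoll and attachment could be removing it. If you omit the gradient, still collect the late fractions and measure their purity afresh.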